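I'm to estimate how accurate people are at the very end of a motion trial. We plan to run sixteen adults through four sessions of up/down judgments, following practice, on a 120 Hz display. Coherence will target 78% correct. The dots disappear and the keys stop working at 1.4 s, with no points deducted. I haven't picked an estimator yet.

The moment I care about is also a boundary that participants can see coming. Approaching such a boundary, people seem to lower the amount of evidence they'll act on, so performance may still be changing right up to the edge.

Averaging the slowest tenth of responses would then mix better, earlier decisions into my estimate. A fixed-bound diffusion fit would also err high, by building in a plateau. Either could credit the final answers with information that they lack.

I should be ready for scarcely any omissions and a steady fall to roughly chance at 1.4 s, although missing is free. The literature is mixed, so our data must decide.

For each person I'll fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0), where RT is response time, keeping b1 ≥ 0 and searching a grid for the breakpoint a with least squared error. I'll report the group interval at 1.4 s beside the omission counts. Since that's partly extrapolation, I'll check that the RT tail is smooth, and that the same regression doesn't falsely reach chance on simulated fixed-bound data.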